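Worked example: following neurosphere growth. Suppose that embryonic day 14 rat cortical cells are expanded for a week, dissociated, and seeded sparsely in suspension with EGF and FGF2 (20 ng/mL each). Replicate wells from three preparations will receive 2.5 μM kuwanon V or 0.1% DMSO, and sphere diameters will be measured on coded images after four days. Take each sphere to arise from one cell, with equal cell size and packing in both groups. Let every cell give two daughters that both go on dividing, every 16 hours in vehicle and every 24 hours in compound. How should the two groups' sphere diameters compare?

I'll start by counting divisions. Four days is 96 hours, which allows six doublings in vehicle and four in kuwanon V. Each founding cell therefore gives 64 cells in vehicle and 16 in compound. With equal cell size and packing, volume follows cell number, so the treated spheres have a quarter of the volume. Diameter goes as the cube root of volume, which shrinks that contrast considerably.

Could 2.5 μM kuwanon V simply be poisoning the cells, so that I mistake losses for slower cycling? Small spheres alone wouldn't distinguish the two. To mimic this result with an unchanged 16-hour cycle, only about 79% of daughters could survive each of the six rounds. But here every daughter survives and goes on dividing, and the cycle times are given, so death contributes nothing. It would matter if I were inferring a mechanism from measured diameters, but it doesn't alter this prediction.

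I also wonder about spheres merging, since that can inflate diameters in suspension. Two equal spheres fusing would add about 26% to the diameter, so frequent fusion in one group could distort the ratio. Sparse seeding reduces that, and taking each sphere to arise from one cell removes it from this example.

So I expect the treated spheres to have about 63% of the vehicle diameter, the cube root of 16/64. That makes them about 37% smaller across, or the vehicle spheres about 1.6 times as wide. If I take a cell to be roughly 10 μm across and ignore the gaps between cells, that means roughly 25 μm with kuwanon V against 40 μm with DMSO. Looser packing would enlarge both and leave the ratio unchanged.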